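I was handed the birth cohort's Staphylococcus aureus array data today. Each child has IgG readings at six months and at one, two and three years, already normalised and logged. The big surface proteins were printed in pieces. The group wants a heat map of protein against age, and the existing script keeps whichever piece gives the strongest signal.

I need to know what that script throws away. A piece already at its ceiling by six months would give an unchanging row even while its neighbours rose. It would also keep first place, so looking for rank switches won't help me. I'll correlate pieces across ages within children, average the correlations per protein, and plot the trajectories. Wherever a flat leader hides moving neighbours, I'll use the mean of every piece's log signal, leader included, at all ages. This has little evidence behind it across antigens, so my plots must justify the change.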